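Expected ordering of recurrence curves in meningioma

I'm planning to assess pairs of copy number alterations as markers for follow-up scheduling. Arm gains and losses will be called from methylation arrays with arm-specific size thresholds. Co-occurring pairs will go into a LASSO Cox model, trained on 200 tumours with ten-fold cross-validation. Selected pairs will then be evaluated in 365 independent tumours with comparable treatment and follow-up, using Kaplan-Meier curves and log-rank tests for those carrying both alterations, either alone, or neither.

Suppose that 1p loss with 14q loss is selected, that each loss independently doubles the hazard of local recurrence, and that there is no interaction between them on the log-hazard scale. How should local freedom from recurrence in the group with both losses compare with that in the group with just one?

With no interaction on the log-hazard scale, the two effects multiply. Relative to tumours with neither loss, the hazard is doubled with one loss and quadrupled with both. Absence of interaction therefore still leaves the second loss adding risk.

Selection by LASSO could exaggerate the pair's effect in training, but your independent cohort, with comparable treatment and follow-up, removes that concern. A more practical limit is that 14q loss often accompanies 1p loss, so the 14q-only group may be small. Since either loss carries the same hazard here, you can pool the single-loss tumours without distorting the comparison. Roughly 65 to 70 recurrences across two similarly sized groups would give 80% power for a twofold difference, so fewer events could leave the log-rank test inconclusive without changing the expected ordering.

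You should expect worse local freedom from recurrence with both losses than with just one, at a hazard ratio of about two. Under proportional hazards, the double-loss curve is the square of the single-loss curve. For example, 80% recurrence-free at five years with one loss would correspond to 64% with both, and about 89% with neither. That separation could inform follow-up scheduling, though it would not show synergy.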